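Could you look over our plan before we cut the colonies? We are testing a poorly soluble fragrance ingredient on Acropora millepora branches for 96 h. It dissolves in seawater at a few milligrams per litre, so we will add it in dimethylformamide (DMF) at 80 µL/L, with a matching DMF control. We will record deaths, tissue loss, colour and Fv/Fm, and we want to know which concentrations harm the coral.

Drop the DMF if you can. In Montipora digitata, it can trigger ejection of mesenterial filaments (digestive threads) below the customary 100 µL/L limit while all four of your endpoints look normal. Your control could therefore pass despite stress, although Acropora's sensitivity needs checking.

Stir excess fragrance in seawater, in glass, for at least 48 h at test temperature. Let it settle for an hour, pipette off the central 80%, dilute, and measure the concentrations.

If DMF is essential, aim for 6 µL/L or less throughout, and compare filament ejection in solvent and seawater controls under a stereomicroscope.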